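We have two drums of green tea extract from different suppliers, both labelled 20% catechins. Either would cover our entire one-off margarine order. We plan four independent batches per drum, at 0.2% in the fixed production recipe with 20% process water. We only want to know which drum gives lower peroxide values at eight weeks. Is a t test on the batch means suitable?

**Best answer**

Matching labels can hide different formulations, and their effects are easily misattributed to the stated ingredient. Tea extract is a good example, since it can push margarine's water to around pH 4.3, well below what catechins predict, possibly because of added acid. Your drums may differ in this way, and that could influence oxidation.

It would mislead you if you were calculating pH from catechin content or crediting catechins with the result. But you are choosing between whole powders, from the very drums and in the very recipe you will use. Any effect of acidity will carry into production, so it belongs in the comparison.

Keep your design. Randomise the order of the eight batches, store them together and average any repeat readings within each batch. Then run Welch's t test and report the difference with its confidence interval.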